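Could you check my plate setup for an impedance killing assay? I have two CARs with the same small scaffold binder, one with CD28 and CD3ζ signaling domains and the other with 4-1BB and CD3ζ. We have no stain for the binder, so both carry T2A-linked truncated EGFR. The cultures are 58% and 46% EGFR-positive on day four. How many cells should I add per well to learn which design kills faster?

Before fixing cell numbers, confirm that both cultures contain CAR protein. EGFR can accumulate while the receptor encoded on the same transcript is nearly absent, which would look like slow killing. How often this happens is unknown, so check each construct.

Tomorrow, wash and lyse about five million cells from each culture and from the donor's untransduced cells. Run equal protein on a reducing gel and blot for the cytoplasmic region of CD3ζ, starting near 0.2 µg/mL antibody. Detect GAPDH using another antibody species and fluorescence channel. Native CD3ζ runs near 16 kDa, and the CAR is a heavier band missing from untransduced cells.

Divide unsaturated CAR signal by GAPDH, then by that day's EGFR-positive fraction. This rough index has no validated cutoff and does not establish surface display.

If the values are similar, dilute the higher-percentage culture with untransduced cells and plate equal EGFR-positive counts. If they differ substantially, the killing comparison is confounded. For a faint or absent CAR, sequence the plasmid and retest without the EGFR cassette, because extra cells cannot make the comparison fair.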